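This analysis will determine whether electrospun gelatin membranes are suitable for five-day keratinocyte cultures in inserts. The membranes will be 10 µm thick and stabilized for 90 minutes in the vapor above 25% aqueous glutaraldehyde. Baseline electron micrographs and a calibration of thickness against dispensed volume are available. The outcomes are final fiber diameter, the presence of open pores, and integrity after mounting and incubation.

Because moist vapor can merge gelatin fibers even in framed mats, we will spin each membrane onto 175 µm of fibrous polyvinylpyrrolidone (PVP) and crosslink the layers as one. A film on the PVP face will count as normal, since that layer collapses as it apparently captures water. Acceptance requires separate, unthickened fibers on the gelatin face, judged from about 100 diameters before and after treatment. Integrity will be scored after clamping the dry stack and dissolving its PVP support. As the protective effect remains unquantified, gelatin-only controls will receive identical exposure.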